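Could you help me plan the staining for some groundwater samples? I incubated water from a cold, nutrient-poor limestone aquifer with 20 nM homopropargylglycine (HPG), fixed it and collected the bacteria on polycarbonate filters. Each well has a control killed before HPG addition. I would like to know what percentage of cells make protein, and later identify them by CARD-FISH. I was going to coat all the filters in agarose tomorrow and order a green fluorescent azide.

Hold off on the agarose, and order Alexa Fluor 488 picolyl azide. Your cells will probably be faint. Coating before clicking roughly doubles background, and ordinary azide can miss about half the active cells, even with extra dye or copper.

1. Click uncoated wedges, including killed controls, in 300 µl of fresh copper mixture with 5–10 µM picolyl azide for 30 minutes in darkness at room temperature.
2. Wash three times in about 20 ml of ultrapure water, then dry for 10 minutes at 37 °C.
3. Now embed the CARD-FISH wedges in 0.1% low-melting agarose, permeabilise and hybridise.
4. Dry each wedge face down on a slide thinly coated with 3% gelatine and peel away the membrane. This cuts background about threefold. Check recovery against initial counts.
5. Image at least 800 DAPI-stained cells per replicate at one exposure, starting near two seconds. Score coincident HPG signals above a threshold that leaves under 2% of killed cells positive.

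Supporting evidence is limited, so first check cell and signal retention through the whole sequence on spare wedges.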